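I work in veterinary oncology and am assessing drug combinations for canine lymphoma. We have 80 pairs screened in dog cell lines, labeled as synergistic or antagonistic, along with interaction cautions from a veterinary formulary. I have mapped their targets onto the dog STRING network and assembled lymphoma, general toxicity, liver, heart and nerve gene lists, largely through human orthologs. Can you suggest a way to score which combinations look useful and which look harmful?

Score which genes each pair preferentially reaches, and avoid treating short paths to toxicity genes as danger. In human cancer data, synergistic pairs without warnings tend to be closer than antagonistic, flagged pairs to disease and toxicity genes alike. A distance ranking could therefore penalize the combinations you want.

1. Retain network edges scoring above 400, and pool each pair's targets as seeds.
2. Run a random walk with restart, updating p ← 0.5Wp + 0.5p₀ until convergence. W is the normalized adjacency matrix, and p₀ gives every seed equal probability.
3. Remove the seeds and plot the sorted probabilities. Draw a line between the endpoints, find the point farthest from it, and keep the genes above that point.
4. Run positive-tailed preranked enrichment on separate disease and toxicity sets containing 5–500 genes. Save the normalized scores.
5. Compare synergistic, uncautioned pairs with antagonistic, cautioned pairs using rank-sum tests in both directions. The working expectation is more lymphoma enrichment in the former and more general and liver toxicity enrichment in the latter. Heart and nerve sets can still point backward, so examine the genes they share with lymphoma.
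6. For classification, use only training folds to select sets behaving as expected and to find cutoffs maximizing balanced accuracy. A disease set contributes +1 above its cutoff and −1 below, with signs swapped for toxicity. Average each category, then average the two results. A positive value predicts an effective pair.
7. Measure specificity on held-out pairs, since respectable overall accuracy can conceal many missed adverse combinations.

These expectations come mainly from human kinase inhibitor and taxane combinations with generic warnings, and they may not transfer to dogs. Check the raw pattern yourself using s = d_AB − (d_AA + d_BB)/2, whose terms are mean nearest-neighbor path lengths between and within sets. Include unrelated gene sets and random targets matched for number and degree, without assuming that adjustment makes closeness mean risk. Your comparison also mixes synergy with safety, so try grouping by cautions alone, where differences may be smaller.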